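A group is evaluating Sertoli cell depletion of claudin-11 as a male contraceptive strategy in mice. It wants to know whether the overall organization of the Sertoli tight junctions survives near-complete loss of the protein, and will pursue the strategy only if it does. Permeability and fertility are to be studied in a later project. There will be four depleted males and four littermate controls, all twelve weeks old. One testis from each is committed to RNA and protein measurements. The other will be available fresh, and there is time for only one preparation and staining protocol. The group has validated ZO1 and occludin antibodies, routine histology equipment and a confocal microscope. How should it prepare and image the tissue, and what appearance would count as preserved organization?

The decision rests on overall junction organization, with one fresh testis per mouse and one protocol. Sertoli tight junctions form belts around neighbouring cells near the base of the epithelium, making a network that lies parallel to the tubule wall. A routine cross-section cuts that network into dots and short arcs, so connected belts and scattered fragments could look much alike. Viewing intact tubules through their wall would show the continuity directly.

The fluorescence will report where ZO1 and occludin sit, which need not always be a tight junction. ZO1 also associates with adherens and gap junctions, so it could outline cells after the tight junctions had disassembled. Occludin at the same borders makes the reading more specific. Blood vessels can carry both proteins, but their shape and position outside the tubule should distinguish them. Neither marker demonstrates sealed strands, though sealing belongs to the later project.

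Poor antibody penetration could imitate fragmentation, but the junctions lie just beneath the thin peritubular layer and should be accessible after permeabilization. Germ cell loss could shrink the tubules and crowd the signal, so brightness and mesh size would be poor criteria. Normal remodelling also produces local doubling or interruptions, which the littermates will show too.

The group should prepare seminiferous tubule whole mounts, gently teasing the fresh tubules apart, fixing briefly in paraformaldehyde, permeabilizing and co-staining for ZO1 and occludin. It should collect confocal stacks from the surface through the basal epithelium of the near wall. Preserved organization means a continuous honeycomb of closed Sertoli outlines, with both markers together at the normal basal depth and no clear excess of breaks or cytoplasmic occludin over controls. As precautions, it should score randomly chosen segments blind, treating each mouse as one replicate, and confirm continuity through individual optical planes, since projections can hide gaps. I am confident this would distinguish a surviving network from gross disruption, although four mice per group could miss subtle changes.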